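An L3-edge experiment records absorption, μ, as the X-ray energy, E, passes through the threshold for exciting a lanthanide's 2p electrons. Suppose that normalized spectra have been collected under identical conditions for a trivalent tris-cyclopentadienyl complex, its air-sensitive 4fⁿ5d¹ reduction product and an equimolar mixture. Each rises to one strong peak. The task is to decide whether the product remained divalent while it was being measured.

The peak energy responds to how strongly the added electron perturbs the core. A compact 4f electron lowers it by 7–8 eV, but a diffuse 5d electron typically gives only 0.2–1 eV. Position therefore discriminates poorly, and we turn to shape.

Write the trivalent spectrum as μ₃ = W₃ + S, where W is the edge plus main peak and S is a faint shoulder 2–3 eV below the maximum. The divalent spectrum lacks this shoulder, so μ₂ = W₂. The electronic explanation remains tentative.

Absorption is additive, so a trivalent fraction x gives

d²μ/dE² = (1 − x)W₂″ + xW₃″ + xS″.

A Gaussian shoulder of height A and width σ has central curvature −A/σ². A faint but narrow feature thus becomes a distinct minimum, near 8073 eV for Ho. Its contribution is full in the precursor, halved in the mixture and zero in intact product.

Differentiation also amplifies noise, so compute all three curves with one grid and the lightest smoothing that reproduces the precursor's minimum. Absence in the product, with presence in both references at comparable noise, indicates predominantly divalent material. Quantifying x requires a mixture series.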